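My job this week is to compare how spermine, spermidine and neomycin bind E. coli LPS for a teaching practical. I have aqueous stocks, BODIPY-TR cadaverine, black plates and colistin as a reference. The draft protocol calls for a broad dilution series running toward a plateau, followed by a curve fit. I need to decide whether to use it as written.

High doses can give falsely low readings with surfactant-like compounds, such as long-tailed monoamines, probably because they form mixed micelles with LPS in which released probe quenches itself. My three compounds are water-soluble polycations without a greasy tail, so that cause is absent.

I will keep the broad series and the ordinary blanks. After subtracting the LPS-plus-probe baseline, I will scale each increase to that from excess colistin, fit the curves, and compare the molar concentrations giving half-maximal displacement. The protocol can go ahead as written.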